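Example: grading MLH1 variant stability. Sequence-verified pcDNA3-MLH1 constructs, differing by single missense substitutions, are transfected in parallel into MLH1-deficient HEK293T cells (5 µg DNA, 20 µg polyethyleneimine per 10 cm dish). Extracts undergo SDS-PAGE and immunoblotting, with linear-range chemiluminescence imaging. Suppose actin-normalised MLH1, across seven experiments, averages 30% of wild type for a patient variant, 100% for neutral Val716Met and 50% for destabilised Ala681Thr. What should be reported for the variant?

Steady-state protein reflects synthesis as well as degradation, and actin corrects only for loading. The variant could therefore look unstable if its plasmid were delivered or transcribed less efficiently. To explain the whole result, that deficit would have to average about threefold across seven experiments. The constructs share a backbone and promoter, differ by one codon and are transfected in parallel under the same conditions. Dish-to-dish variation would not consistently disadvantage one of them, and a single missense change in a cDNA rarely alters mRNA abundance that much. A poor plasmid preparation used throughout could introduce a consistent bias, but it would have to be markedly defective, and nothing here suggests that. Destabilisation, by contrast, is a common consequence of MLH1 missense substitutions.

Overexpression might also distort the relationship between stability and protein level, so 30% should not be treated as the level in patient tissue. The reference variants show that the assay nevertheless discriminates as intended: neutral Val716Met matches wild type, while destabilised Ala681Thr falls to half.

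The variant should be reported as having markedly reduced steady-state MLH1, about 30% of wild type and below the 50% of the destabilised Ala681Thr reference, consistent with a substantial stability defect. This is functional evidence supporting a damaging effect, to be combined with clinical and genetic evidence for classification. The figure describes protein abundance and is not a measurement of half-life or mismatch repair activity.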